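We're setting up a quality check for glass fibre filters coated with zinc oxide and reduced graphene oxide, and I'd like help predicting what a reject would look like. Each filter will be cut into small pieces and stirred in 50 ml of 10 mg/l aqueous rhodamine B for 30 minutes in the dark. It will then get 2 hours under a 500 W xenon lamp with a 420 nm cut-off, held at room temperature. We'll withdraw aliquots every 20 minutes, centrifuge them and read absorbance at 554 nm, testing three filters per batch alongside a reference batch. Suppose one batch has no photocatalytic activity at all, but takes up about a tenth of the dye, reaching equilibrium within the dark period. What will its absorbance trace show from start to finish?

The absorbance will fall by about a tenth during the 30 minutes in the dark, then stay essentially flat for the full two hours of illumination. In a 1 cm cell, that means roughly 2.2 falling to about 2.0, so dilute the aliquots consistently if that exceeds your instrument's linear range. Normalised to the reading at lamp-on, all six later points will sit near 1.0.

The initial drop is adsorption, and because it has reached equilibrium, the filter removes no more dye afterwards. Rhodamine B does absorb the light passing your cut-off, so it could in principle bleach by itself. However, it is quite photostable in water under visible light without an active catalyst, and I would expect a loss of only a few percent at most. Holding the temperature limits evaporation, withdrawing aliquots leaves the concentration unchanged, and centrifuging removes scattering fibres.

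An active reference batch will keep declining after the lamp comes on, so identify rejects by their near-zero slope during illumination.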